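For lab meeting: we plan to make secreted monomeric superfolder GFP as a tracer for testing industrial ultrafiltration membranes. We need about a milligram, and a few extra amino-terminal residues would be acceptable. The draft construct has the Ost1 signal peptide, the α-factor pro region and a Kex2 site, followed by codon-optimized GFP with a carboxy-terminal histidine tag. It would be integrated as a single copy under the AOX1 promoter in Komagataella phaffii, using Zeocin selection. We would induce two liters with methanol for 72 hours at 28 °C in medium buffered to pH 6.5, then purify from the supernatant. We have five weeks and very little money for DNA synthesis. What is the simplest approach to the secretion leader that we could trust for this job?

Our yield requirement is forgiving. If we lose half during purification, we need 2 mg in 2 L, or 1 mg/L, which is modest for this host. So we only need to worry about a leader that fails badly.

The clearest way that could happen is for superfolder GFP to fold in the cytosol before it crosses into the ER. That is a real concern with the native α-factor signal peptide, which acts after translation. But our draft uses Ost1, which directs import during translation and so already addresses it.

Could the pro region cause trouble? It can promote aggregation, and Kex2 cleavage can be incomplete next to a tightly folded domain. However, our cargo is monomeric and very soluble, and a single copy makes overloading less likely. A few leftover residues are acceptable. An entire retained, glycosylated pro region would matter more, because a larger fluorescent species would still bind nickel and could make a membrane look tighter than it is. That should show as a slower band or smear on our ordinary purification gel.

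Would Ost1 alone be better? It would eliminate that processing step, but the pro region can help export from the ER, though results on its benefit behind Ost1 differ between labs, so we would be trading one modest uncertainty for another. Some GFP may also be diverted to the vacuole with either leader, a loss our low target can probably absorb. The medium at pH 6.5 is compatible with GFP stability, and clipping of the tag would mainly cost us yield. None of this justifies spending our five weeks and synthesis budget comparing leaders.

Let's keep the drafted Ost1 signal peptide, α-factor pro region and Kex2 site, and order that one construct. We should expect more than a milligram of usable tracer from two liters, and I'm quite confident of clearing that target, though much less sure by how much.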